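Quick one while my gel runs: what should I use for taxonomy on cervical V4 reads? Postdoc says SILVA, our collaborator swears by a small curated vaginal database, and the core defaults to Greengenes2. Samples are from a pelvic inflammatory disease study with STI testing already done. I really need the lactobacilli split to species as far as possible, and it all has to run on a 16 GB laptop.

Use your collaborator's curated vaginal database for species calls, with SILVA as a genus-level cross-check. The small database runs easily in 16 GB and names lactobacilli better because it leaves out food and gut relatives with identical V4 sequences. SILVA catches the enteric and respiratory organisms that turn up in PID, which a small reference may miss or misname.

I'd make ASVs in DADA2 and run assignTaxonomy against each reference with minBoot = 80 and tryRC = TRUE. Confirm the lactobacilli by exact matching with assignSpecies, setting allowMultiple = TRUE so you see ties. SILVA's genus-level training set should fit if you close other programs, and the core can run that step if it doesn't. Where the two disagree on an abundant ASV, BLAST it against NCBI's 16S type strain records. Check synonyms first, since Atopobium vaginae is now Fannyhessea vaginae and several lactobacilli have moved to Limosilactobacillus.

V4 separates L. iners and the L. crispatus, L. gasseri and L. jensenii groups, which is enough for community state types. No database will reliably split crispatus from acidophilus and helveticus, gasseri from paragasseri and johnsonii, or jensenii from mulieris. Calling the first group L. crispatus is reasonable in cervical samples if you state the assumption. Anything finer needs species-specific qPCR or shotgun sequencing.

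If your collaborator's database is old or poorly documented, use speciateIT with the vSpeciateDB V4 model, which is light on memory and pairs well with VALENCIA for community state typing. Greengenes2 is the better choice mainly if you need to match the core's other datasets or combine 16S with shotgun data.

Before running everything, check that the curated reference covers V4, as some were built for other regions, and includes Sneathia, BVAB1, Chlamydia trachomatis and Mycoplasma genitalium. Keep your positive STI results even without matching reads, because 16S misses low-load infections and V4 can't reliably distinguish gonococci from other Neisseria. If a test-negative woman has chlamydial reads, check blanks and neighbouring wells, then run specific qPCR on a separate specimen and reclassify her if it confirms. Even a sensitive test can miss infection when its swab picks up little, so where chlamydia is common these reads may well be real.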